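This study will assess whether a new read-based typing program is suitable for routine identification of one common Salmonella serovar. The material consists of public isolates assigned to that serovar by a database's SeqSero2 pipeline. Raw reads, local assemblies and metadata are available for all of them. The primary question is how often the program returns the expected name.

**Comparator.** We will rerun SeqSero2 ourselves. Stored and local calls can differ by several percent, chiefly in one direction, enough to account for most of a new program's apparent mistakes. That magnitude is not established across serovars, so we will estimate it here.

**Agreement.** We will add bettercallsal and SISTR's antigen, cgMLST and overall calls, then calculate matches divided by isolates compared for each pair of sources. Incomplete formulas and probable mixtures will be listed separately.

**Adjudication.** Conflicts will be grouped by alternative serovar. Each group will enter a tree of the differing locus (fliC, fljB or rfb) alongside references and undisputed isolates. Allele profiles and pangenome content will be clustered independently. Relabelling requires local calls, tree and clustering to concur. The cgMLST label will have no deciding vote, since nearest-reference naming can conceal an antigen difference.

**Reporting.** Groups renamed on genome similarity alone will remain unresolved, with results given including and excluding them. Without antiserum confirmation, all figures will be described as concordance.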